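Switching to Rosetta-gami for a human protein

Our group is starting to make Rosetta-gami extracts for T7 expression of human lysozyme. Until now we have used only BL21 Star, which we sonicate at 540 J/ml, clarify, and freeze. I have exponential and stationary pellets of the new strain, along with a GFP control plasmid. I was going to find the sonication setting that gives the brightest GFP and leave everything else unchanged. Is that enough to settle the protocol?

Best answer: Test sonication energy together with run-off, a warm incubation after clarification, and choose by soluble lysozyme yield. Run-off can be unnecessary at optimal energy yet restore activity after excessive sonication, so changing energy alone misses part of the picture.

Sonicate portions from both harvests at 270, 540, and 1,070 J/ml. After adding DTT to 3 mM, centrifuge at 4°C and 12,000 × g for 10 minutes. Divide every supernatant, flash-freezing half immediately and the rest after one hour at 37°C and another spin.

Express lysozyme in all twelve extracts, in triplicate, at 30°C for 20 hours. For each pair, divide the incubated extract's yield by its partner's. Expect values above one at the top energy, and check the interaction between energy and run-off by ANOVA.

GFP can mislead you here. In Rosetta-gami it can benefit from run-off at any of these doses, even when another protein does best at optimal energy without it. Evidence across proteins is sparse, so confirm your winner using a fresh culture.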